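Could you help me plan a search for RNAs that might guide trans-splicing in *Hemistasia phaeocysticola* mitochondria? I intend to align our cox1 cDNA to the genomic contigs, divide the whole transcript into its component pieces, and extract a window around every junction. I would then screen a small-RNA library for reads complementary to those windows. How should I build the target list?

A quick list could contain junctions that do not exist. In this transcript, some short unaligned stretches fit a neighbouring module's genomic flank, probably because they are its edited end. Counting one separately would turn one junction into two.

At each gap, continue both neighbours into their flanks, accepting genomic A against cDNA G, genomic C against cDNA T, and extra Ts after the upstream module. Repeat with many shuffled flanks, and merge only where the real fit is clearly better. Then cut your windows from the revised junctions, keeping unresolved gaps out of the main screen.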